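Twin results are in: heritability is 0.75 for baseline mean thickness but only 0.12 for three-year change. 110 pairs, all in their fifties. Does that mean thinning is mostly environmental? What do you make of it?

No, not on that evidence. My best bet is that your change scores are mostly measurement noise, which twin models count as unshared environment. People in their fifties lose roughly 0.01 to 0.02 mm over three years, with differences between them that are small relative to rescan error, and a difference score carries error from both visits. Averaging over the whole cortex helps little, because it shrinks true variation in thinning roughly as much as the noise. Reliability caps heritability: if change has a reliability of 0.2, a true heritability of 0.6 appears as 0.12.

With 110 pairs, the estimate is also imprecise. Its profile likelihood interval probably runs from zero to moderate heritability, so look at that first. Then I'd do the following:

- Estimate the reliability of change as one minus the ratio of short-term rescan difference variance to three-year difference variance. Rescanning 20 to 30 people would give a rough figure. Space the scans days to weeks apart, as same-session repeats can share errors and inflate reliability.
- Use FreeSurfer's longitudinal stream if you haven't, and check for motion and scanner or coil changes.
- Plot twin against co-twin change by zygosity, since a few bad scans can flatten the correlations. Same-day scanning can also mimic shared environment.
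- Fit a bivariate model of baseline and follow-up in OpenMx, fixing error variance from the rescans.

If change proves reliable and the interval's upper limit stays low, an environmental reading becomes credible. Otherwise, report that baseline thickness is highly heritable and heritability of change is unresolved. A third wave at eight to ten years would help most.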